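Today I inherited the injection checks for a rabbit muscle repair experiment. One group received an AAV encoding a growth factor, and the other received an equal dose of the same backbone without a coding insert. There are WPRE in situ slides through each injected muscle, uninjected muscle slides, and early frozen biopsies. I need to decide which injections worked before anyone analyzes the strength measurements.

Above all, I must judge each injection by its reach. I will encircle the zone containing labeled fibers, accepting lone puncta above uninjected background, and divide its area within the target by the whole target area. Vector DNA in the biopsies will tell me whether similar amounts arrived.

A brightness cutoff could discard good controls, because transcripts with no reading frame tend to leave dim spots where coding ones fill the cell. That expectation is borrowed from limited work in brain, so I will inspect counterstained fibers to see whether it holds.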